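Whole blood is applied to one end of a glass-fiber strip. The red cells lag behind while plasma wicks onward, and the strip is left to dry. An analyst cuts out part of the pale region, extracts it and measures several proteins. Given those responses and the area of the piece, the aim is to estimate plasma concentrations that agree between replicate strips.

Write response as concentration × area × local recovery × strip factor. Dividing by area leaves two unwanted terms. Local recovery can nearly double within 5 mm of the red cells, but slopes gently thereafter. Discarding that band and extracting everything from 5 to 20 mm therefore makes average recovery repeatable. The strip factor moves all proteins together, so it cancels in response × (mean total protein across strips / this strip's total protein). Real total-protein differences cancel too, so retain raw values. These distances have limited support; confirm them with consecutive 5 mm sections.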